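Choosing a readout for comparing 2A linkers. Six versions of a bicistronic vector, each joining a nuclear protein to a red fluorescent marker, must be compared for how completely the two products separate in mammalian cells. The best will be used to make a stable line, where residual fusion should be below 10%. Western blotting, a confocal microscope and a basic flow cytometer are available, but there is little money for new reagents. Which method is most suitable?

Use Western blotting, because it separates the fusion from the free product by size and gives you a percentage. Basic flow cytometry can't distinguish the two, and confocal localisation is too indirect for a 10% cutoff, since free red protein also enters the nucleus.

1. Transfect all six in parallel, ideally in the cells intended for the stable line, and harvest at 48 hours. Include marker-only and untransfected controls, plus a direct fusion if you have one.
2. Lyse whole cells in SDS buffer and shear the DNA. Mild lysis can leave nuclear fusion protein in the pellet and flatter the result.
3. Heat at 70 °C for 10 minutes, as boiling can fragment many red proteins.
4. Load about 5, 10 and 20 µg, and probe with an antibody against the marker. If you have one against the nuclear protein and the endogenous band doesn't interfere, probe for that too, since disagreement can reveal detection bias.
5. Divide the fusion signal by fusion plus free signal for each antibody, using unsaturated exposures and three independent transfections.

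Larger proteins often transfer less efficiently, so favour a linker comfortably below 10%. If your marker is mCherry, the error can also run the other way, as its free form can be badly under-detected, making a good linker appear to fail. Before rejecting any, check the nuclear protein blot or compare the fusion band with the direct fusion, matched for red fluorescence by flow.

A lane with one tenth of the lysate is a handy rough benchmark, as the full-load fusion band should be weaker than its free band if both are detected equally. Use the confocal to check the winner's nuclear localisation if you can stain for it, and repeat the blot on the stable line.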